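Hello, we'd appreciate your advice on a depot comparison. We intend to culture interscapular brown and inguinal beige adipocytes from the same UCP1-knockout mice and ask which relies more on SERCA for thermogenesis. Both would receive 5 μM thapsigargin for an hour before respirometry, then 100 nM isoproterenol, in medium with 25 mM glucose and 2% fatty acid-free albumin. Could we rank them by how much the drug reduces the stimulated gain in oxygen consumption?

Please move the thapsigargin into an injection port first. With your recipe, it drives up basal respiration in the brown cells and spares their peak, so the gain will look suppressed. It isn't known whether beige cells follow suit, and your ranking could end up reflecting baseline shifts alone.

Plate both types together and measure basal rates. Inject drug or vehicle, keep measuring for an hour, and then stimulate. For each type, report the peak's height above both the pre-drug and the post-drug level. Include FCCP wells to see whether capacity limits either peak, and check toxicity wherever a peak declines.

A maintained peak could still combine drug-induced respiration with a lost SERCA component. In both types, therefore, run a 72-hour Atp2a2 knockdown and a separate one-hour treatment with 20 μM BAPTA-AM. Verify reduced expression and calcium buffering, and weigh the results jointly in case another isoform compensates.

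Expect the brown response to remain largely intact. Call the beige cells more SERCA-dependent only if these tests take more from their response.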